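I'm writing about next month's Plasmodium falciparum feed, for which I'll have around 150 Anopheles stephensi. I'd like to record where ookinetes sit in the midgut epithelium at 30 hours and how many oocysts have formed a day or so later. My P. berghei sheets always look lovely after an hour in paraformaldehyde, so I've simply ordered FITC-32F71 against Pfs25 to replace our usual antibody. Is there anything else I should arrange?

Yes, you should arrange different preparations, because that substitution could hide every ookinete. Clone 32F71 seems unable to bind them after paraformaldehyde, and a shorter fixation is not known to be safe. Confirm this beforehand on one batch of bloodmeal ookinetes, half fixed your way and half unfixed. Include uninfected material, but remember that it cannot reveal lost signal.

For 30 hours, book microtome time. Cut blood-filled guts into oriented, unbroken series at 2 µm, allowing 300–400 sections each. Stain with Giemsa and read at 400–1000×, following each parasite through neighbouring sections. Score epithelial parasites separately, as many at the wall will not have entered. Flat sheets would need a separately validated stain.

For oocysts, wait until 56–62 hours and put intact, unfixed guts into the antibody in PBS. Pfs25 is exposed, so skip detergent. Titrate, trying 30 minutes at room temperature first. Wash and image straight away within containment, looking for green rings on the basal surface.

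Save some mosquitoes until day 10. Heavy infections then would discredit empty early slides.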